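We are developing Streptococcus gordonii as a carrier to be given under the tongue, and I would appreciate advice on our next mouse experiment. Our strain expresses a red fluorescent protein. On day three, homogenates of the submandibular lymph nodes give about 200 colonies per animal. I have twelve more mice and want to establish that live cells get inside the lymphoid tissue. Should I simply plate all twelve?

Plate some, but reserve others for imaging, including controls given the unlabeled strain. You could recover 200 colonies entirely from capsules and adhering lymphatic vessels, and grinding erases the distinction between those sites and the interior.

Take the imaging nodes with their surroundings attached. Fix them in 4% paraformaldehyde, then soak them in 30% sucrose, allowing 24 hours at 4°C for each. Cut 10 µm frozen sections lengthwise. Your bacteria are sparse: viewing 1% of the tissue gives about two sightings, with at least an exp(−2), or roughly 14%, chance of none. Plan on sectioning right through the nodes.

Stain for CD3, B220 and nuclei in channels clear of your reporter. Then comes the decisive work, which is to tile each full section at about 40× and record every intact bacterium as outside the node, in the capsule or subcapsular sinus, in a B-cell zone, or in a T-cell zone. Give each mouse's counts and the share in those zones. Finding bacteria there, with growth from the parallel mice, supports live entry on day three.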